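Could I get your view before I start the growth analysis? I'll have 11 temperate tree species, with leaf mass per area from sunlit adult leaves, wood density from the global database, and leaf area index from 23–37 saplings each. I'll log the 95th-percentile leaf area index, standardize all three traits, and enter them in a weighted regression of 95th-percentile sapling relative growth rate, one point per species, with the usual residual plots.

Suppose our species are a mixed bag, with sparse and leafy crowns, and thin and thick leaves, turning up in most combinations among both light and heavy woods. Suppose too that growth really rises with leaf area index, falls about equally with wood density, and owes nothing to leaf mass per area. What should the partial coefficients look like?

Each partial coefficient describes one trait with the other two held fixed, so my first thought is whether the traits vary independently enough to be separated. If leafy crowns always came with light wood, the model could trade one effect against the other and give unstable slopes. But you have most combinations of crown and leaf type among both light and heavy woods, which supplies the contrasts the regression needs. Correlation among the traits shouldn't obscure the pattern here.

Standardizing puts the slopes on a common footing, as the change in growth per standard deviation of each trait, so effects of similar strength should have similar magnitudes. Eleven species leave seven residual degrees of freedom, so I'd expect fairly broad intervals and only an approximate match.

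You should see a positive coefficient for log leaf area index, a negative coefficient of roughly the same size for wood density, and a coefficient near zero for leaf mass per area, with an interval that will most likely include zero.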